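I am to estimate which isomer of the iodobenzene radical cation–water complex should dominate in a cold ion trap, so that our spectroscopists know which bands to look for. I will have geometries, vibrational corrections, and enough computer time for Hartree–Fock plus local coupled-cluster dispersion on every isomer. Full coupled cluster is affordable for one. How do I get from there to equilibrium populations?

Populations go as exp(−ΔG/RT), so at low temperature a few tenths of a kcal/mol could change my answer. I need the HFLD energies right first.

I could reuse the quasi-restricted (QRO) determinant for everything, but only dispersion needs it. For this family, unrestricted Hartree–Fock (UHF) reference energies are better on average, by about 0.7 kcal/mol over QRO and 0.3 over restricted open-shell (ROHF). I can't assume those errors cancel between isomers.

So I'll add QRO dispersion to counterpoise-corrected UHF interaction energies, then include fragment deformation and vibrational and rotational free-energy terms. I'll use tight settings, as cheaper ones roughly triple the error between hydrogen- and halogen-bonded forms.

I'll read ⟨S²⟩ for the cation and each complex. Strong contamination can make UHF worst, on scant evidence, so it would call for both restricted totals too. Either way, my converged CCSD(T) isomer gets compared with all three references.

I'll calculate populations from UHF if it passes, from a restricted reference if clearly closer, and request more time for DLPNO-CCSD(T) if none passes.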